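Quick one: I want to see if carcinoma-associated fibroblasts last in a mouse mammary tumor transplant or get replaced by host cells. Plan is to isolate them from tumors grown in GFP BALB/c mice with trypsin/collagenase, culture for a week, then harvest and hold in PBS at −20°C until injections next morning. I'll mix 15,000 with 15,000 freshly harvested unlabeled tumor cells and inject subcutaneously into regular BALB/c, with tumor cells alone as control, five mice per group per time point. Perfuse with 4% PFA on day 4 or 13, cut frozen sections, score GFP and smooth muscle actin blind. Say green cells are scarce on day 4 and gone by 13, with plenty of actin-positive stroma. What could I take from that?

Tracing transplanted cells assumes that they are alive when injected. Storage in PBS at −20°C suits material such as DNA and many proteins, which need no intact membrane. Fibroblasts do need one, and freezing without cryoprotectant exposes them to ice and concentrated salt that should kill nearly all of them overnight. Soluble GFP then leaks out and the debris is cleared. Scarce green cells on day 4 and none on day 13 would follow however long healthy fibroblasts can persist.

Digestion, culture and injection in suspension could also shorten survival, but fibroblasts routinely tolerate these steps, so this is minor beside the freeze. Ordinary BALB/c mice can also respond to GFP as foreign, which could contribute to loss by day 13 but poorly explains scarcity on day 4.

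The result would therefore say nothing about whether living fibroblasts last or get replaced. The actin-positive stroma would probably be host-derived, as in the tumor-only controls, although stromal cells carried in the unlabeled tumor preparation could contribute. Keep the fibroblasts in culture until injection morning, harvest them fresh, hold them briefly on ice, and confirm viability and GFP expression. Add a day 1 group to establish engraftment, and preferably use GFP-tolerant hosts.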